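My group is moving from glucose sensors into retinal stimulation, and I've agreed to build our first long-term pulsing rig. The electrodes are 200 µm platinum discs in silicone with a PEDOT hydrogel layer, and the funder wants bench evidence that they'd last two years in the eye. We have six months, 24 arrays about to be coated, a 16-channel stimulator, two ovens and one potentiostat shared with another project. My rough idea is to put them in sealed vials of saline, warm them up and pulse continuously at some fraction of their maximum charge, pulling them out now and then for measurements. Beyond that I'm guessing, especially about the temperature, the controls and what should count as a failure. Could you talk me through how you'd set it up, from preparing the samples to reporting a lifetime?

I'd run at 57 °C, where the usual doubling per 10 °C gives fourfold ageing. Two years then takes all six months, so also run 67 °C (three months), accepting that it may damage hydrogel unrealistically.

Sterilise as for surgery, rehydrate fully and record baselines, including maximum charge by pulse testing. Drying and ethylene oxide processing can lower that limit in PEDOT/PVA even when CVs look unchanged, so check your hydrogel before and after.

Give each oven six pulsed and three unpulsed arrays, with four pulsed and two unpulsed in a 37 °C bath. Use sealed PBS vials, changed weekly.

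Pulse one site per array with charge-balanced biphasic pulses at the intended clinical charge, raising frequency to deliver two years' pulses. Check that polarisation stays between −0.6 and 0.8 V versus Ag/AgCl.

Record transients weekly, and impedance, CVs and micrographs monthly, always at 37 °C. Predefine failure as delamination or breaching that window at clinical charge. Report survival, pulse counts and equivalent lifetime, labelling the acceleration factor as assumed.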